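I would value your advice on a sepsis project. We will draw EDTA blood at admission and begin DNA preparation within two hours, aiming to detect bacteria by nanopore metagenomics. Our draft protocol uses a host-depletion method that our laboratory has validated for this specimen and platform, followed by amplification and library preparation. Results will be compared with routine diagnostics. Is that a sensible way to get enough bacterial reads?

Yes, it is. The case for skipping depletion concerns blood cultures that have flagged positive. Growth has typically made their DNA mostly microbial, leaving only about 60% more data to gain, which is little reward for risking an impure extract.

Your blood goes from the patient to extraction with no incubation. Bacteria are scarce, white cells are plentiful, and almost all the DNA is human. At equal throughput, the greatest possible fold gain from depletion is one divided by the microbial fraction, so it becomes enormous when that fraction is tiny. Software alone cannot help, because discarding human reads does not recover the capacity spent on them.

Deplete each sample promptly using your validated method, then extract and confirm that yield and purity meet your library requirements. Carry a blank through every batch, since amplification makes reagent contaminants conspicuous, and include a spiked blood control to reveal bacterial losses. After sequencing, filter out the remaining human reads and interpret the hits against the blank. Keep the depletion step and proceed with your draft.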